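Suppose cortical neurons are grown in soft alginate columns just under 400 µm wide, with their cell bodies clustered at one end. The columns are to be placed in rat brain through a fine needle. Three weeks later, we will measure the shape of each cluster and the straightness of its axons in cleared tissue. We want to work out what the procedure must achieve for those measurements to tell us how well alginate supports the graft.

The final image reflects the starting structure, changes during delivery, changes in the brain, and tissue processing. We want the third of these. Thick sections that leave the graft whole exclude cutting damage, but they retain anything that happened during delivery.

That contribution cannot be assumed to be zero. Agarose-encased grafts put into rat brain through an open needle occasionally show compressed aggregates and wavy axons immediately, despite a narrow bore and gentle release. The basis is a limited set of qualitative histological observations. Alginate lies outside that experience, so we treat compression as possible here.

Now consider the forces. Keeping the plunger still avoids ramming the graft out, but does nothing to shield it during descent. An open needle can core soft tissue, and a soft column buckles under an end load, so tissue entering the bore is a plausible cause. This suggests a cover that stays closed on the way down and opens at the target. With such a cover, agarose grafts retain their zones without evident compaction, in limited histology that offers no head-to-head comparison.

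The construction follows from those needs. To close the cover, seal one end of 2 cm of Isoplast 2510 tubing (inner diameter 559 µm, outer 686 µm) with an electric bag sealer. To make it vented and breakable, trim the seal to 0.5 mm and give it three cuts parallel to the tube. Load the needle (inner diameter 420 µm, outer 534 µm), cover it, and connect it to a stereotactically mounted syringe. Open the dura and lower it to depth. To open the cover without moving the graft, fix the needle and tug the tubing upward with forceps. Finally, hold the plunger with a stationary arm and retract the needle and tubing. Use this sequence for every alginate column in the three-week study.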